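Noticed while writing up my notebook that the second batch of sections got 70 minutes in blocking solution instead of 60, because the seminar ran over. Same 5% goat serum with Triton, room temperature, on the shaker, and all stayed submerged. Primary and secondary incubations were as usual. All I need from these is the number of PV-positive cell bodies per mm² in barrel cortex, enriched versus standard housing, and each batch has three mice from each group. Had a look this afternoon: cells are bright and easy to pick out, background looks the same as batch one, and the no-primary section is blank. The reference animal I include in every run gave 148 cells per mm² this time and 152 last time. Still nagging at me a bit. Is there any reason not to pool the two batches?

No, go ahead and pool them. Ten extra minutes in 5% goat serum is well within the normal range for blocking and won't change how many PV cell bodies you can count. Your reference animal differs by under 3%, the background matches, and the no-primary control is blank. With three mice from each group in each batch, any small batch shift also falls equally on both housing conditions.

Record the 70 minutes in your notebook and run the analysis as planned, with one density per mouse, giving six per group.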